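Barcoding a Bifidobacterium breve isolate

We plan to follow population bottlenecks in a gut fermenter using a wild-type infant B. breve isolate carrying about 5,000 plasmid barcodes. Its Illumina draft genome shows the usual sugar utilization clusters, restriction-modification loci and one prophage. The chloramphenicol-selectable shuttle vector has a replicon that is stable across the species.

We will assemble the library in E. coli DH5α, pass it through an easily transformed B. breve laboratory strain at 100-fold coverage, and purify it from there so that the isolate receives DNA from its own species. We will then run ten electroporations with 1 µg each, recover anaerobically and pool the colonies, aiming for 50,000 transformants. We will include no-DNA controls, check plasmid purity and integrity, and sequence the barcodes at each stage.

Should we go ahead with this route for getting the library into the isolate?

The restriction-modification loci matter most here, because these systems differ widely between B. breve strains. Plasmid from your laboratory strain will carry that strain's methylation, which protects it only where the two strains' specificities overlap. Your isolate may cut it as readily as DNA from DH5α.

Could the passage actually do harm? Some restriction enzymes attack methylated DNA. If your isolate has one, the laboratory strain could add targets for it while leaving the ordinary restriction sites exposed, and you might get fewer transformants than with no methylation at all. The Illumina draft cannot show whether the two patterns match. You need 5,000 colonies per microgram just to average ten per barcode, so a large drop would bottleneck the library before it reached the fermenter. Sequencing would only record that loss.

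I would drop the passage. Assemble in DH5α, then transfer the library at 100-fold coverage into E. coli lacking both dam and dcm and purify it there, since DH5α adds methylation of its own. Unmethylated DNA can still be cut, so first electroporate one batch of the isolate with equal amounts of vector from that host and from the laboratory strain, in triplicate. Scale up once the yield projects to 50,000 colonies, and bring back the laboratory strain only if its DNA clearly beats the unmethylated preparation.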